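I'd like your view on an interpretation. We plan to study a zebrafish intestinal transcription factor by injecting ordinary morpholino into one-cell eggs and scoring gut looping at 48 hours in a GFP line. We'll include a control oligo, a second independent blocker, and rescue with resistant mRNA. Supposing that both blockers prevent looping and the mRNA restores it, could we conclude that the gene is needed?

Off-target toxicity is the standard objection, but agreement between two oligos, together with rescue, would answer it reasonably well.

Any reagent given once raises the question of whether it's still there when needed, since growth dilutes it. For gut experiments at about a week, egg injection has largely faded, and a 20 µM soak from day 6 is useful because pinocytic mid-intestinal cells drink in enough oligo for partial knockdown.

You, however, will score at 48 hours, well within the period when injected morpholinos work. Inject as planned. That outcome would support a requirement for the gene in gut looping, though not necessarily within the gut cells themselves, as injection doses the whole embryo.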